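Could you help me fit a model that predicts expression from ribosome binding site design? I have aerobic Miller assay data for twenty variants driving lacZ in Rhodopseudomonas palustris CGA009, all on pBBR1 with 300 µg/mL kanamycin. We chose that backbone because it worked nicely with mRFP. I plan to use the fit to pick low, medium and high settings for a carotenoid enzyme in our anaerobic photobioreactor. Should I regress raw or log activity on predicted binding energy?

Move the library to gentamicin selection at 300 µg/mL and verify its copy number before fitting anything. In CGA009, kanamycin can hold pBBR1 well with mRFP yet leave less than one plasmid per chromosome with lacZ. Cultures still grow and make enzyme, so either regression could mistake differences in plasmid carriage for differences in translation.

1. Treat wild type with each antibiotic under your assay conditions. Note when growth stops, spread the cells on drug-free plates, and give survivors ten days to appear. Expect kanamycin to act more slowly, although weak killing is not proven to cause the loss.
2. Put a terminator such as rrnC after the marker, or turn the cassette around. Otherwise its transcripts may supply much of your signal.
3. Try a weak and a strong lacZ variant with both markers before recloning all twenty. Pilot the carotenoid construct separately, because it is another change of cargo.
4. Collect total DNA in mid-exponential phase. Quantify the marker and dxs by qPCR with standard curves of 90–110% efficiency, and divide the first count by the second. Keep constructs with ratios below one out of the model. This check matters most.
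5. Compare separate transformants and cultures revived from the freezer. If you add a fluorescent reporter, use flow cytometry to count the dark cells that an average would hide.
6. Repeat these checks in the reactor's growth mode, using enzyme activity or RT-qPCR because common fluorescent proteins require oxygen. The case for gentamicin rests on few replicates, and better phototrophic maintenance is an inference that your qPCR should test.

Avoid rescuing the old library with more kanamycin, which slows growth without an established gain. If changing markers is insufficient, integrate into the native plasmid and verify segregation in the light, since it depends on the site. Existing data remain usable if those constructs pass every check.

Then regress log activity on predicted energy, and confirm your three choices with the carotenoid enzyme itself.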